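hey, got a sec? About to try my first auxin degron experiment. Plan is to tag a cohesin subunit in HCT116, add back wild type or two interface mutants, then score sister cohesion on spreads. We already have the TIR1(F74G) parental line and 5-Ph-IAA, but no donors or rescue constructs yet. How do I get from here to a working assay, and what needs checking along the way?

I'd tag both endogenous alleles, validate depletion, then integrate the rescues. Allow three to four months.

1. Build donors with mAID-mClover, 500 to 800 bp homology arms and two different resistance markers. The C terminus works well for RAD21, and requesting an existing RAD21 degron line could save months.
2. Cotransfect with Cas9 and a guide near the stop codon, making sure the donors can't be recut. Select, then pick about 24 clones.
3. Confirm biallelic tagging by PCR, sequencing and blotting. Keep two clones with normal growth and cohesion.
4. Add 1 µM 5-Ph-IAA and blot over zero to six hours. Expect most protein to disappear within an hour or two.
5. Integrate degron-free wild type, mutants and empty vector at a safe harbour, remembering that TIR1 often occupies AAVS1. Check for near-endogenous expression, and use doxycycline induction if the mutants are toxic.
6. Deplete before S phase to test cohesion establishment, for example during a thymidine block. Release for about seven hours, add 100 ng/mL colcemid for two, swell in 75 mM KCl and fix in 3:1 methanol:acetic acid.
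7. Score 100 spreads per condition blind, in three experiments.

Pilot empty vector and wild type, with and without ligand, before the mutants. Keep colcemid and swelling times identical, since overdoing either can separate sisters.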